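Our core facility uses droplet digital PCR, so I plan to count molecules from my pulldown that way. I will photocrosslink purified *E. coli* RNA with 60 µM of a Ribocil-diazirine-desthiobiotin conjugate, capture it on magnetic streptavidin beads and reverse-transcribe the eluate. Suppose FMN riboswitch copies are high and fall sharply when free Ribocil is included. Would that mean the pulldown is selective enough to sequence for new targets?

Your desthiobiotin is already on the probe when the UV goes on. Such Ribocil probes can capture substantial unrelated RNA, and counting droplets does not change what is on the beads. Your result would show competable riboswitch binding, but target competition looks much the same for more and less selective probes.

Count two unrelated transcripts as well as the riboswitch, in pulldowns with your conjugate, its ligand-free version at 60 µM, and DMSO. If both compounds give similar unrelated counts, far above DMSO, you have background that needs no Ribocil. If the ligand-free counts stay near DMSO, those transcripts show no sign of it.

For discovery, a diazirine-alkyne probe is the better tool. Crosslink it, ethanol-precipitate, attach desthiobiotin azide by copper-catalysed click chemistry, and precipitate once more before adding beads. The full route is about two to three times as selective by RT-qPCR, though it is not background-free. Keep your conjugate for confirming the riboswitch against its control, and sequence the alkyne pulldown against a matched ligand-free alkyne probe.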